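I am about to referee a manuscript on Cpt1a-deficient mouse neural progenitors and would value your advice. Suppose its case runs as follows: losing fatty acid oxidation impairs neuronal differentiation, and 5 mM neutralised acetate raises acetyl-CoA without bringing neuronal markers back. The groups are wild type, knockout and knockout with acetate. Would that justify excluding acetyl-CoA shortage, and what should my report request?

It would not, and your main request should be wild-type progenitors given acetate. In mouse airway cultures, 5 mM acetate suppresses differentiation markers by itself, even when neutralised. If it does so in neural progenitors, a real benefit could be cancelled out. A rise in acetyl-CoA would leave that problem untouched. Outcomes depend on the lab and the system, with acetate countering the loss of fat oxidation in endothelial cells, so the authors need to check their own cells.

I would ask for the following, in order.

1. They should treat both genotypes with acetate or a pH- and sodium-matched vehicle, in at least three independent cultures, and score the same neuronal markers alongside a day 0 sample.
2. If acetate impairs wild-type differentiation, they should try lower doses and repeat the rescue at one that does not. A usable dose could prove elusive, in which case the rescue stays inconclusive.
3. Only then should they confirm that this dose replenishes acetyl-CoA in the knockout. Failure under both conditions would count against shortage.
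4. In wild-type cells, they should separately inhibit the citrate carrier SLC25A1 and ATP citrate lyase from the onset of differentiation. Benzenetricarboxylate at 2 mM and SB204990 at 60 µM, respectively, are only first guesses at the doses. Scoring around day 10 suits airway cultures and should be adapted to their neurons.
5. Before accepting no effect, they should demonstrate depletion, for example through histone acetylation, and try knockdown or BMS-303141. Airway findings conflict here as well, but knockdown of either target and BMS-303141 each reduce ciliation in human cultures.

Normal differentiation despite verified depletion would argue against a cytosolic shortage. Impairment would be compatible with one, without establishing that Cpt1a loss works that way.

Recommend major revision, and ask that the rescue be described as inconclusive unless these experiments support the exclusion.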